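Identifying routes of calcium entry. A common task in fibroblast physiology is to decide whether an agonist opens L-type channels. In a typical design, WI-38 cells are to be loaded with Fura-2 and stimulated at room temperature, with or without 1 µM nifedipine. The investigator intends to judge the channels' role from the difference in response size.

Begin acquisition before the inhibitor reaches the cells. At 23 °C, this concentration of nifedipine increases the WI-38 Fura-2 signal without any agonist. Unrecorded preincubation conceals the increase, which may then pass for inhibition or obscure it. Whether it reflects another signalling pathway or ultraviolet breakdown of the drug is unsettled, and the procedure is the same in either case.

After a two-minute baseline, apply fresh, light-protected nifedipine with the timing and illumination of the intended assay. Treat sister coverslips with vehicle, and end both runs with agonist to verify responsiveness. Correct any vehicle artefact first. When only the drug produces a rise, omit it from the assay.

A reasonable next move is depolarisation with about 50 mM KCl in place of equimolar NaCl, followed by a chemically unrelated L-type blocker if entry occurs, although this combination is not validated in these cells. If depolarisation evokes nothing, investigate other entry routes. Assign a role to L-type channels only when a blocker without an effect of its own diminishes both potassium-evoked entry and the agonist response.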